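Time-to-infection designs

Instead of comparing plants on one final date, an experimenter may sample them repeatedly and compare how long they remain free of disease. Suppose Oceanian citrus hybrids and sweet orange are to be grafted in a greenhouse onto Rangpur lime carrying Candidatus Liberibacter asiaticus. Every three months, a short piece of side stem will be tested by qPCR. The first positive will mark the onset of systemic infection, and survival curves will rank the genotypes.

The definition of the event matters more than the sampling schedule. Under these conditions an Oceanian scion can yield positive stems as far up as the tip, yet have negative leaves, negative forced regrowth and budwood that passes on no infection. A curve built on stems counts that plant as a failure along with sweet orange, and more frequent sampling does not correct the error.

Define the event as the first reproducibly positive leaf sample. Confirm that the rootstocks are infected, extract midribs separately from bark, and follow the hybrids and sweet orange controls for 24 months.

Two further tests complete the classification. Graft two 3–5 cm apical pieces onto healthy sweet orange, tip-prune at three months, and assay recipient leaves at 12 and 24 months. Once canopy sampling is over, cut the original scion to 5 cm above the union and assay 5–10 new leaves 30 days afterwards.

When only the stem amplifies, leave the plant in the experiment, record no event, and sample its leaves again on the next date.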